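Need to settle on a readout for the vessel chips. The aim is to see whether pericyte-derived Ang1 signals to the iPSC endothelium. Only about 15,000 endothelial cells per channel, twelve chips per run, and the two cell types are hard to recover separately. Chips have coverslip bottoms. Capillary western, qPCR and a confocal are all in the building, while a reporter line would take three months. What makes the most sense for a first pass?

I'd fix the chips and image FOXO1 localisation on the confocal. Ang1 activates AKT through TIE2, driving FOXO1 out of the nucleus. Imaging needs only a few hundred cells per chip and avoids separating the two populations. Co-stain for ERG to identify endothelial nuclei, plus VE-cadherin and DAPI, choosing compatible antibody hosts.

First check that your iPSC endothelium responds in glass-bottomed wells, since TIE2 levels vary between differentiations. After three to four hours in low serum without growth factors, add 200 to 500 ng/mL Ang1 for 30 minutes. Watch for insulin in the supplements, because it activates AKT and can empty the nuclei before you start.

Then run four groups of three chips: endothelium alone, endothelium with recombinant Ang1, co-culture with control Fc, and co-culture with TIE2-Fc at about 5 to 10 µg/mL overnight. Keep the Fc proteins present through the same low-serum period, and hold flow constant, since shear also affects AKT. Fix promptly in 4% formaldehyde for 15 minutes. Measure the nuclear to cytoplasmic ratio at identical settings, average per chip, and repeat over three runs. If overlapping pericytes contaminate the cytoplasmic signal, use nuclear intensity alone.

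Lower nuclear FOXO1 in co-culture, reversed by TIE2-Fc, would support angiopoietin signalling. The trap also binds Ang2, so follow up with ANGPT1 knockdown in the pericytes to establish the ligand and its source. If only recombinant Ang1 works, check pericyte secretion by ELISA.

My fallback would be qPCR on whole-channel lysates for the FOXO1 targets ESM1 and ANGPT2, which should fall, normalised to CDH5 and PECAM1. It may capture sustained signalling better. Capillary western is less attractive because phospho-TIE2 is scarce and phospho-AKT comes from both cell types. The reporter is only worth three months if you later need live kinetics.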